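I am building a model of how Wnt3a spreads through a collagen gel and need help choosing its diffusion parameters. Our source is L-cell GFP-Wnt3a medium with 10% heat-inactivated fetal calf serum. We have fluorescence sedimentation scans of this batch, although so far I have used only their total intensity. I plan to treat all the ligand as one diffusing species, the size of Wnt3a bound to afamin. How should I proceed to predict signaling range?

First replace the assumption that everything is afamin-bound. Serum heated to 56 °C forms that complex poorly, so your ligand is probably mostly larger, slower-diffusing assemblies. Fit c(s) to your scans and use the areas near 7 S and from about 9.6 S upward to weight two pools. For more complex, remake the medium with unheated serum or added afamin, but still expect roughly half to be large. Measure that pool's mobility directly, and let it signal in your model, since it appears active and dissociable by Wnt-binding proteins.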